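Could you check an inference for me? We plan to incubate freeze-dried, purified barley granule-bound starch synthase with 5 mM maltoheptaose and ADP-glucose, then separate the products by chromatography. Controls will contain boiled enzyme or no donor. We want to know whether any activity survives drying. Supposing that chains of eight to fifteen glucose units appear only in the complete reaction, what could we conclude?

You could conclude that activity survives, though I did pause over your single acceptor. When products become substrates in turn, they may react differently from the starting material, and the profile then blends several behaviors. This enzyme speeds up nearly threefold at eight units, for unknown reasons, and appears to begin adding several glucoses per encounter. Your longer chains could therefore reflect either repeated additions or quick reuse of released products.

But you are asking only whether the enzyme works, and both routes require that it does. Your controls exclude long chains carried in with the reagents. Run it on maltoheptaose as planned, and report donor-dependent elongation as surviving activity.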